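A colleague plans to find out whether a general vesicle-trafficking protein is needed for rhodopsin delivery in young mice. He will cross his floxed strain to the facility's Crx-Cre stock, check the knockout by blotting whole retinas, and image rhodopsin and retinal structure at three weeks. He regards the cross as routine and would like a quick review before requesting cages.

The main revision is to specify the driver. The facility's stock could be the 12-kb line, which also recombines in pigment epithelium, or the 219-kb BAC-Crx-Cre, which has no detectable activity there. The epithelium probably needs his trafficking protein, so the former could produce damage that he would wrongly credit to photoreceptors.

HSP90 shows what is at stake. When mice have no HSP90α, removing HSP90β with the 12-kb driver impairs growth and throws the photoreceptor nuclear layer into whorls. With the BAC driver, the animals grow normally and early layers hold, though most outer segments are never built. That split isn't established for trafficking genes, but BAC is the default for a function so widely used.

He should also stain sections for his protein, because a blot includes inner retina that may retain it. Three weeks may be too late to tell faulty development from degeneration. I recommend approval with a verified BAC stock, section staining and an added collection near postnatal day 9.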